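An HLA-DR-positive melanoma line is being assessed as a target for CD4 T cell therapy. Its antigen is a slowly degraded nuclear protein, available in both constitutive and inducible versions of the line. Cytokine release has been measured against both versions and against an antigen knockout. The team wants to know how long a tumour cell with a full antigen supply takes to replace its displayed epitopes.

The usual approach times recognition after induction, but that combines two processes: filling the protein pool and delivering its peptides. The first can take days and is already complete in an established tumour cell.

Below saturation, the signal is roughly background plus a term proportional to old and newly delivered complexes. Eliminating the old complexes in constitutive cells leaves only new delivery. Subtracting knockout background and dividing by the untreated response then gives recovery as (stripped − knockout)/(untreated − knockout).

Although class II is reputedly acid-resistant, prolonged cold acid can eliminate its recognition. Wash cells in PBS, then give them 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4 at pH 3.1. Add excess medium, wash repeatedly and reculture. Collect paired samples from time zero through several days. Stop delivery with 1% paraformaldehyde for 10 minutes, quench for 10 minutes in 0.2 M glycine, and wash before adding T cells.

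Support comes from B-lymphoblastoid lines, so establish that melanoma cells lose recognition, remain viable and can present pulsed peptide.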